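A total overstates any single ingredient when something else adds to it. In gut fermentation experiments, acids can enter with the digested food despite dialysis, for reasons still unknown. A water control doesn't contain them, so the bacteria are credited with acid they never made.

In cell chemistry, a reagent used to capture free cysteine also strips it from a reversible partnership with pyruvate. Two pools are reported as one, and a decline in the free pool can go unseen.

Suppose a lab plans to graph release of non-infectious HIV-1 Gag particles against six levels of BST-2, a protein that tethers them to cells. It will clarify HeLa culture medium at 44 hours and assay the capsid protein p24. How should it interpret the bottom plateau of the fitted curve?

This assay also merges two pools, particles and loose p24, and blank medium reproduces neither. Loose protein probably evades the tether, so it could hold the curve up as bound cysteine holds up that reading. The plateau would be mistaken for particles that resist restriction.

Most p24 at that end may be non-pelletable, and an apparent five- to eightfold fall can represent roughly twenty- to fortyfold. Since labs' experiences differ, check before fitting. Spin samples from both extremes at 23,000 g for three hours, verify recovery, and compare the proportions that pellet. If they differ, fit pellet values at every level, adjusted for cellular Gag, and treat the original fold change as a probable lower bound.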